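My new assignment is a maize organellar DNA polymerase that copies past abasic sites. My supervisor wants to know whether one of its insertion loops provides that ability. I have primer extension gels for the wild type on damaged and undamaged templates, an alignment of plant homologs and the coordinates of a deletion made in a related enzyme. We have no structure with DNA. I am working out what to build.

The usual approach is to copy the deletion and blame any lost bypass on the loop, but borrowed endpoints may also remove a hinge residue that positions DNA. That residue alone could explain the defect. Normal binding and normal copying of undamaged DNA would not exclude this, since one contact might matter mainly at a lesion.

Without a structure, I will mark conserved residues at both edges, especially arginines and lysines. My main deletion will remove only the variable interior. I will pair the borrowed deletion with an add-back restoring just the suspect residue, or shorten it from each end separately if nothing stands out. Each suspect also gets an alanine substitution in the intact enzyme.

Then I will titrate everything across a thousandfold range and compare the amounts giving equal bypass. An active interior deletion and add-back, with an impaired point mutant, would implicate the hinge. If folded, hinge-sparing deletions still fail, the body probably contributes, and I will mutate its conserved residues together. Either answer applies only to the lesion tested.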